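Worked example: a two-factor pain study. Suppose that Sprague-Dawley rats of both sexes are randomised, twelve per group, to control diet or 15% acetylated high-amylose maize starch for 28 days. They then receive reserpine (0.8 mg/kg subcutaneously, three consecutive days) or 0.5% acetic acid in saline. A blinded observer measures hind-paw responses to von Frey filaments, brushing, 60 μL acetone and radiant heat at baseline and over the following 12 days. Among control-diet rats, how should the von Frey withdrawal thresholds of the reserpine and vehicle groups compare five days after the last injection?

Reserpine blocks the vesicular monoamine transporter, depleting noradrenaline, serotonin and dopamine. This weakens descending inhibition of spinal pain pathways, and three daily doses produce widespread hypersensitivity that lasts for a week or more.

Dopamine depletion also slows movement, so we should consider whether the rats might fail to withdraw and appear less sensitive. To overturn the prediction, that impairment would have to be severe enough to suppress a simple paw reflex on the test day. Sedation and akinesia are greatest during dosing and shortly afterwards, and should have eased considerably five days later. Any remaining sluggishness would tend to raise thresholds, so it could slightly narrow the expected difference but could not create it. The starch plays no part, because both groups eat the control diet.

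The reserpine group should therefore have clearly lower von Frey thresholds, withdrawing from filaments that vehicle rats mostly ignore, while the vehicle group stays near baseline. This is mechanical allodynia, and it is expected in both sexes.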